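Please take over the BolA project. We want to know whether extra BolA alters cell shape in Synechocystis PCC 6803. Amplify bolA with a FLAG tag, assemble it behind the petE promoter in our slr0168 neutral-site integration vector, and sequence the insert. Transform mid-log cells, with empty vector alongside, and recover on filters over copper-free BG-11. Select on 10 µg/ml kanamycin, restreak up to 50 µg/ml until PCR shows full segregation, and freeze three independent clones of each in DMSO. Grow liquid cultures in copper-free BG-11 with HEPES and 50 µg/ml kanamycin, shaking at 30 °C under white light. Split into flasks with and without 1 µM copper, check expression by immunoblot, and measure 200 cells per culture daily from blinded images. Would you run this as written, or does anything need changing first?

Using copper as the switch raises the question of whether the cells tolerate both its absence and its addition. Synechocystis is well suited to this, because it uses cytochrome c6 when copper is scarce and plastocyanin when it is available. Recovery and selection without copper should therefore work. The inducing dose is roughly three times the copper in ordinary BG-11 and is normally tolerated. Any effect of the metal itself on shape will also appear in the empty-vector cultures.

The petE promoter can leak, particularly with trace copper from water or glassware. That could narrow the difference between induced and uninduced flasks, but your immunoblot will reveal it, and the empty vector still supplies a baseline without extra BolA. Keeping copper out during construction limits selection against expression, while three independent clones help expose an odd suppressor. Native bolA remains present, which is appropriate when the question concerns extra protein.

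Multiple chromosome copies could give unstable gene dosage, but you already require full segregation at an established neutral site. Kanamycin is matched across strains and does not directly target the wall, so it is an unlikely source of a BolA-specific shape change. The FLAG tag might affect function, which would temper a negative result, but it is small and nothing here specifically suggests interference.

Shape measurement deserves a thought because BolA is best known for making rods rounder, whereas these cells are already nearly spherical. That particular phenotype is unavailable, but your question is open, and changes in diameter, elongation or division figures remain visible in the planned images. Daily sampling alongside the controls should also help distinguish a persistent effect from ordinary size changes as cultures become denser.

I would run this as written. I am fairly confident that the main risks are covered by the existing design, and a change that follows BolA expression across clones, while absent from copper-treated empty-vector cells, would be unlikely to be an artefact of the induction system.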